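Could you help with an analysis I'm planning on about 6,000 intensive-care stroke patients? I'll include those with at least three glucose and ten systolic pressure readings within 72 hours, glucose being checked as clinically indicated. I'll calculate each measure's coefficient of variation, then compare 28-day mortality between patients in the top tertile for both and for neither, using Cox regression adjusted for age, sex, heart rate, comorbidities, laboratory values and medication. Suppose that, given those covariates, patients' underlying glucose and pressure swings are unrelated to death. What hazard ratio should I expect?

If the recorded coefficients reflected only underlying swings, the hazard ratio would be about 1. But they also depend on who gets measured, and when. A stable patient may have three morning glucose values, while a deteriorating one has twenty, taken around the clock and repeated whenever something looks wrong.

Is that enough to matter? With three independent readings, the standard deviation is underestimated by roughly 11% on average, against about 1% with twenty. Routine morning samples also miss peaks and troughs that prompted checks catch. Pressure is less affected because readings are plentiful, but your comparison depends on both measures. Closely watched patients will therefore tend to enter the high group, and your covariates omit much of what prompts that attention, including consciousness level, stroke severity and ventilation.

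Add severity and reading counts to the model, and recalculate variability from equal numbers of similarly timed readings. As planned, expect a hazard ratio biased above 1, by an amount the design alone cannot tell you, even though the underlying swings are unrelated to death.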